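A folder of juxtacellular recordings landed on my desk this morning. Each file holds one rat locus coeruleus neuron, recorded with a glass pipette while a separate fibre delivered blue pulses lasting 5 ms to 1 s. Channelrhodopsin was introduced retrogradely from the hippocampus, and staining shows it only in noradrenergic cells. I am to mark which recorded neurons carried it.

I will tag cells whose firing consistently rises during the 1 s pulses over the preceding second, with unchanged waveforms, even if brief flashes do nothing. Whatever the electrode, weak photocurrents bring these neurons to threshold slowly, so insisting on tight locking could cost me a third to a half of the responders. Synaptic drive is an unlikely explanation, because noradrenergic activation seems to suppress neighbouring cells. That evidence is limited and labs disagree, so I will ask for collision tests on some slow responders in our next recordings.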